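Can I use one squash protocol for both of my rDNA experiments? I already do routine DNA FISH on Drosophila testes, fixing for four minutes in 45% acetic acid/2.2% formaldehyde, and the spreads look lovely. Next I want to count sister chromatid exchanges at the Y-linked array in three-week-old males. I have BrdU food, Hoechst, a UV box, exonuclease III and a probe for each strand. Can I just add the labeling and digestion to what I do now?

Your colors identify sisters only if DNA becomes single-stranded solely where the BrdU strand is removed. Four minutes in 45% acid can break that rule, probably by giving the exonuclease nicks in either strand, which could fake or mask exchanges. Fix for 4–5 minutes in **13% acetic acid/4% formaldehyde** instead (130 µL glacial acetic acid, 250 µL 16% formaldehyde, 620 µL water). This advice rests on bench experience, so take BrdU-free testes through everything too. They should be essentially dark. If they aren't, try less acid.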